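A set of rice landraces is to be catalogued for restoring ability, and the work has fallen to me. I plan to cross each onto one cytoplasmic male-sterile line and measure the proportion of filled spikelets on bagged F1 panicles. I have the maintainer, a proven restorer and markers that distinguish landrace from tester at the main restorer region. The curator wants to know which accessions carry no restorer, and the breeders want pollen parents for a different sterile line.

The routine is to write "no restorer" against every sterile F1, but that turns the behavior of one hybrid into a claim about its parent's genes. In wheat with Aegilops kotschyi cytoplasm and the Pavon 1RS.1BL tester, some nearly sterile F1s give first-backcross plants with normal single-copy seed set in the greenhouse, at an unchanged restorer dose. The F1 background perhaps masks the gene. Whether my rice does likewise is something I have to check.

First, I will keep each sterile F1 and pollinate it with the maintainer. I will genotype the offspring and retain those heterozygous for the landrace's restorer region, so that they have the same dose as the F1. Averaging in their noncarrier siblings would dilute any recovery.

Next, I will grow the carriers with the sterile line, a normal-cytoplasm control and plants with one copy of the proven restorer. I will bag panicles before flowering and count filled spikelets. My benchmark will be the single-copy rice control, since wheat's 2 seeds per spikelet has no meaning here.

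If the carriers recover, I can say that the accession restores in that background, though I could not call its allele strong on that basis. If they stay sterile, I will try more backcrosses and a second tester.

The breeders need a separate answer, because in wheat a recovered chromosome can work normally or fail outright with another female. I will cross each candidate and the proven restorer to their line, then score both F1s beside the candidate's selected backcross plants in one season. Where only the proven restorer's F1 and the backcross plants reach the benchmark, I will note that restoration depends on background and withhold that parent from that hybrid.

For the first catalogue, accessions with sterile F1s will be entered as unresolved, and those F1s will go into the crossing block.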